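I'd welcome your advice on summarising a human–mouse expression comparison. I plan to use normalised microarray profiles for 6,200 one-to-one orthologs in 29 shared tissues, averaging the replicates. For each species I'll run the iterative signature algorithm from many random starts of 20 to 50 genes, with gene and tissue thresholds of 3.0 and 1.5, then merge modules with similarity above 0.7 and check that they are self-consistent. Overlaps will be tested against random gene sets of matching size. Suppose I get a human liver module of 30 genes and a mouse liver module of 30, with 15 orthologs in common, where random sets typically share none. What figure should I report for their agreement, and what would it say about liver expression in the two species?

Two random sets of 30 drawn from 6,200 orthologs would share about 0.15 genes, so 15 is roughly a hundredfold enrichment and far beyond chance.

Would a somewhat smaller input set give different modules? The algorithm scores each gene against a tissue signature and applies a threshold relative to the overall score distribution. Dropping a modest random fraction would barely change that distribution or a strong liver signature. It would remove some members and shift a few borderline ones, but the grouping should persist, and both species start from the same orthologs.

Because membership is a cutoff, a gene found in only one module may still be well expressed in the other species' liver, so the unshared half is not a count of diverged genes.

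Report 50% agreement, meaning 15 of the 30 genes in each module, alongside the random expectation and permutation P value. The equivalent Jaccard index is 15/45, or 0.33. Human and mouse share a substantial conserved core of liver-associated expression.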